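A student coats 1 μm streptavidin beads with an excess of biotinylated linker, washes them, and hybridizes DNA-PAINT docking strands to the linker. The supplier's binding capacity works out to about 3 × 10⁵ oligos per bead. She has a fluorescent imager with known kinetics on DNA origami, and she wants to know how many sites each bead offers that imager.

**What would a hasty answer get wrong?**

Quoting the capacity could overstate the usable sites about a thousandfold. Beads prepared this way may offer only hundreds. That expectation rests on one bead product, so she should measure hers. A bulk assay would also count strands that imagers cannot reach.

**How should she get the number?**

She should record whole beads with inclined (HILO) illumination and an astigmatic lens, then merge consecutive localizations into binding events. Expected events per site are n = k_on × c × t, so 10⁶ M⁻¹ s⁻¹, 500 pM and 30 minutes give 0.9. She then simulates beads with different site numbers N, using her imager's kinetics, and finds the N that reproduces each bead's event count E. This corrects for missed and revisited sites. Roughly, N ≈ E/n.

**What makes the result credible?**

It should hold for half the movie, and noncomplementary beads should give far fewer events. She should report it as origami-equivalent accessible sites, because a slower true on-rate would lower the count unnoticed.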